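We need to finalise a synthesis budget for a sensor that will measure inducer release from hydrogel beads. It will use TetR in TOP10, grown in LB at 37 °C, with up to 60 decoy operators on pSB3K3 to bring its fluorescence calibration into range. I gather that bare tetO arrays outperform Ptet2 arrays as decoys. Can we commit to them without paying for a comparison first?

At equal operator count, bare tetO arrays shift a TetR circuit's output more than Ptet2 arrays do. That holds for your strain, vector, medium, temperature and size range, so yes, commit to them without the comparison.

Specify varied 10–30 bp spacers, no sigma factor binding elements and a terminator after the array. Spend the savings on several lengths, because simply buying the longest could spoil your assay. The midpoint moves to lower inducer concentrations over the first few dozen repeats, but background climbs and fold induction drops as sites accumulate. A few hundred can flatten the calibration altogether.

Calibrate each length alongside empty pSB3K3, and pick the shortest that resolves the concentrations you expect from the beads. Confirm its length by digest after passaging and look at its single-cell spread. Convert bead readings to concentrations with that construct's own curve, since one from a promoter array with the same site count would give the wrong values.

Budget for bare arrays of 10, 20, 40 and 60 operators, plus the empty-vector control.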